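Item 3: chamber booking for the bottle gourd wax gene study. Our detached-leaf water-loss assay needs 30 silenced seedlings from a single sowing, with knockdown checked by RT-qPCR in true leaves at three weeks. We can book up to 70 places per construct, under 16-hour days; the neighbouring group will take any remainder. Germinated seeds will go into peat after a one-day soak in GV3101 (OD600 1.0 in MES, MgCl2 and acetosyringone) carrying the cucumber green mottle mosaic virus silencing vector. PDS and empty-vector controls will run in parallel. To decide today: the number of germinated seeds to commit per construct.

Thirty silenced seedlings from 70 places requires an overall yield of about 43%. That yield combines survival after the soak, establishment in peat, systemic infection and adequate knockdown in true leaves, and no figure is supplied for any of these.

Can the soak as written be trusted to reach that yield? The item offers no way to tell, and no reason to suspect one ingredient over another. What follows was observed experimentally and could not have been inferred. Prolonged seed soaks can work much worse with dense Agrobacterium than with dilute suspensions. For bottle gourd, there is a real risk that OD600 1.0 silences only about one seedling in four, while about 0.4 can silence most without any additional treatment. Why this happens is unsettled, and the evidence is too narrow to promise the same result in every cultivar.

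One in four would leave about 17 usable plants from a full booking, and the single-sowing requirement prevents topping up. Even a much better yield deserves a margin, because PDS bleaching does not guarantee adequate knockdown of the wax gene.

Commit 70 germinated seeds per construct, with the one-day soak lowered to OD600 0.4 as an empirical starting value. Divide the PDS seeds between 0.4 and 1.0, and compare the numbers surviving and bleached at three weeks to check the density effect here.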